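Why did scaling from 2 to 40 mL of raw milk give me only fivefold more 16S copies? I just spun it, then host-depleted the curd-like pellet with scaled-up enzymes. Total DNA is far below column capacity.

The curd is your likeliest problem, and it's best prevented before you spin. Casein pellets with the bacteria, and a large compact lump probably traps cells and hinders digestion, even with extra enzyme. In order, I'd consider:

1. Casein is limiting your signal. Mix 2.7 mL of 0.5 M EDTA (pH 8) and 1.8 mL TE into the 40 mL of milk before the first spin, giving 30 mM. EDTA binds the calcium holding casein micelles together, so most casein stays in the supernatant. Briefly treating an already packed pellet can give severalfold less signal. To salvage existing pellets, resuspend in 10 mL of 2% sodium citrate or about 50 mM EDTA at pH 8, mix for 10 minutes until smooth, and respin. Either way, wash twice with PBS, because leftover chelator inhibits the depletion nuclease.

2. Carryover is inhibiting the qPCR. A tenfold dilution should run about 3.3 cycles later. If the gap is clearly smaller, dilute or clean up the eluate.

3. Cells are lost in the spin. Large tubes pellet more slowly, and cream carries bacteria upwards. Try 10,000 × g for 20 minutes in suitably rated tubes, and plate the cream and supernatant to check.

Run the dilution first, since it needs no new extraction, and check that your 2 mL result is well above the blank, as background would flatten the ratio. Then split one fresh milk into 2 mL and 40 mL portions, each in duplicate with and without 30 mM EDTA before the spin. The treated pellets should be markedly smaller and free of curd. If you still fall well short of twentyfold, try 10 mL, which may give nearly as many copies with a manageable pellet.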